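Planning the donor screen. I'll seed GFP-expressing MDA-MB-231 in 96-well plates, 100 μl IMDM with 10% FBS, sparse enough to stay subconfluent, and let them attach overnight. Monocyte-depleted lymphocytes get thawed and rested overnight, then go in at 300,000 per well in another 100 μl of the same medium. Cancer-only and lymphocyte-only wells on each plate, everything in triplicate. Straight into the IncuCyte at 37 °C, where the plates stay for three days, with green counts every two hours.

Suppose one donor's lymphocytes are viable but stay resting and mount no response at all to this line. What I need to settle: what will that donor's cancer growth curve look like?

With no response from the lymphocytes, any change in the green count would have to come from their mere presence, through either competition for medium or interference with imaging.

Competition sounds plausible with 300,000 cells in 200 μl, but resting lymphocytes are small and metabolically quiet. IMDM contains about 25 mM glucose, giving roughly 5 μmol per well. At a rough allowance of 5–20 fmol per cell per hour, the lymphocytes would use 0.1–0.4 μmol over three days, less than a tenth of the supply. Amino acids are also plentiful, and the resulting lactate should be comfortably buffered. Consumption would need to be around ten times higher to matter, which could happen with activated, proliferating cells but not with this donor's.

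The settled lymphocytes will cover roughly a third of the well floor, which would badly distort phase confluence. However, they carry no GFP, their autofluorescence is weak, and the instrument images the attached cancer cells from below. Green counts should be little affected, and the lymphocyte-only wells will reveal any false objects.

This donor's curve should therefore essentially overlie the cancer-only curve, provided those wells are also made up to 200 μl. After any brief settling period, counts should rise roughly exponentially, doubling about every 25–35 hours to reach roughly four to seven times the starting value by day three. No dip or early plateau is expected, and a substantial, sustained shortfall with another donor would point to an active lymphocyte effect.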